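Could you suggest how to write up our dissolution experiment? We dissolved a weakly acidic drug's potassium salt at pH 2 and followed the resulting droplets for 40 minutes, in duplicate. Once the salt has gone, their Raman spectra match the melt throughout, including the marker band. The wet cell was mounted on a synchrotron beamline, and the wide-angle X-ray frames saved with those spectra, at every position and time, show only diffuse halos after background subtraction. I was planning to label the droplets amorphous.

Go ahead with that label. A melt-like band leaves room for doubt when it is the only evidence, since droplets can become an unreferenced polymorph without moving that band or losing their shape. Your X-ray frames already cover the same wet material at the same places and times, and such a polymorph would have given Bragg peaks. Plot the droplet spectra against your references, put the matching frames alongside, and state that the phase was amorphous, within detection limits, over the period observed. You need no additional experiment.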